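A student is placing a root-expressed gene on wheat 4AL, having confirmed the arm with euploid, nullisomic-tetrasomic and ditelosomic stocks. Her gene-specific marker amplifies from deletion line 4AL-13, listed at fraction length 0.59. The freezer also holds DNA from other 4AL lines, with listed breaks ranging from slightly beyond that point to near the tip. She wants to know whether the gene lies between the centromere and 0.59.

Let the marker lie at position x, and let a line break at b. A clean terminal deletion is positive exactly when x < b. But breakage can also leave a reattached distal segment F, invisible to banding, and 4AL-13 carries one. Her positive therefore means that either x < 0.59 or x lies in F. Repeating the PCR cannot separate these cases.

Now take an independent line broken at c, just beyond 0.59. If x < 0.59, then x < c, so that line must be positive. If x lies in a fragment beyond c, it will be negative. A larger deletion could be negative in either case.

The rule follows. She should test at least two less deleted lines, including the nearest, and call the gene proximal only if all are positive. If negatives persist on retesting, she should place it from the other lines.

The argument assumes that the breakpoint order is right. With many markers, she should choose the order that minimizes violations of nesting, even against published values, and then check the placement against the assembly.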